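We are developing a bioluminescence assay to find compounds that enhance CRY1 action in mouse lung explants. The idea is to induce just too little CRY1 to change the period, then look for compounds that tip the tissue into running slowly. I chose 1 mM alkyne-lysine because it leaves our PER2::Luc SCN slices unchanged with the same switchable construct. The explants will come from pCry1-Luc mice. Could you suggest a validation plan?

What stands out is that your silent dose was chosen in animals with luciferase fused to PER2, one of the proteins CRY1 binds. Your assay animals have native PER2. In SCN, making that switch can turn an apparently inactive dose into nearly an hour of lengthening and roughly double the response at higher doses. Your background condition may already slow the clock, making inert compounds look like hits against uninduced controls.

1. Start from the expectation that 1 mM is active. For SCN, you would add 0.7–1 h to PER2::Luc effects across 1–10 mM. That guidance has slim support, the proposed binding explanation is untested, and lung needs its own calibration.

2. Prepare lung explants from both lines with one lot of virus. Test vehicle, 1, 5 and 10 mM, plus a couple of concentrations below 1 mM. Do this even if their resting periods agree.

3. Replicate well enough to see a modest shift, since an underpowered test will make any dose seem silent. Use 19 × (SD/effect)² + 1 explants per group for 80% power on two primary comparisons with vehicle. Discounting the effect to 0.5 h and assuming an SD of 0.5 h gives 20. Update both from your first lung recordings.

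4. Put about 25% extra explants in the top group, where damping may prevent period fitting, and list those you lose.

5. Establish that any shift holds over successive cycles, disappears when alkyne-lysine is removed, and appears in an independent clock readout in the same tissue.

6. Choose the screening dose from the pCry1-Luc lung curve, requiring its confidence interval to exclude a shift large enough to count as a hit. Then compare every compound with inducer-only wells on its own plate.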